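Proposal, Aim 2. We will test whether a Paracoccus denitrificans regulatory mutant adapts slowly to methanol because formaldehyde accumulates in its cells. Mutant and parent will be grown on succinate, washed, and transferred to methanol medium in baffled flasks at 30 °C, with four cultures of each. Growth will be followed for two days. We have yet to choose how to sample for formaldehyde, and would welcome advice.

Review. The hypothesis concerns the inside of a compartment, whereas the most convenient sample is the liquid around it. What collects in that liquid depends both on how much the compartment holds and on how easily it lets go. An overloaded cell and a leaky one can therefore leave the same trace.

If you sampled only medium, a mutant that sheds formaldehyde would appear to be choking on it, and you might pursue detoxification when the trouble is lost carbon. In Methylobacterium extorquens, a lagging mutant can release several times the wild-type amount with its internal pool and viability unchanged. For Paracoccus this is only a suspicion, which measuring both pools should settle.

I suggest inoculating near OD600 0.2, so that stalled cultures yield enough cells, and sampling both strains every two to three hours. Count colonies, promptly pellet 5 mL at 16,000 × g, and remove all the supernatant for Nash and formate assays. Bead-beat the pellet in a small, recorded volume of buffer and assay the cleared lysate with Purpald. Multiply that concentration by the resuspension volume and divide by total cell volume. As the method comes from another species, pilot it for signal and spike recovery. The aim should claim support for toxicity only if internal formaldehyde exceeds the parent's while viability falls.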